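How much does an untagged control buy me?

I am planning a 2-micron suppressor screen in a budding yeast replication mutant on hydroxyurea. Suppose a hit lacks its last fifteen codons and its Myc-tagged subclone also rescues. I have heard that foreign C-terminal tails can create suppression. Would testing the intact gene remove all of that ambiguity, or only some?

It fully answers whether the wild-type gene rescues from that vector, however a tail might act. Your two plasmids cannot, since both alter the terminus. The effect is established for Sgv1 in H3K36R yeast on caffeine, so your gene needs checking.

Translate across the junctions, then clone the full-length, untagged gene with its native promoter and 3′ UTR into the same vector. Spot it beside both plasmids and empty vector. Failure alone won't implicate the tail, because insert boundaries and UTRs also differ. Claim dosage suppression only on comparable untagged rescue.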